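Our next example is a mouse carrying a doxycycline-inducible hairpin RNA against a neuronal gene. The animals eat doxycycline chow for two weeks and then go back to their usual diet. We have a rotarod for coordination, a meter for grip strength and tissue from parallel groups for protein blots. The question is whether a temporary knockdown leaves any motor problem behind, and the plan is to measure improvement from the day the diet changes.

Ask yourselves what actually ends on that day. Only the dosing does. The drug must clear, the silencing must fade, and the neurons must make new protein. Meanwhile, each motor function has its own delay before it shows the shortage. Grip could be normal at the switch and weaken later, even while coordination improves. Our plan could wrongly declare grip spared.

So the essential experiment comes first. Keep mice of the intended age on doxycycline and find when each task begins to suffer. You can't predict the order from how demanding the tasks look.

Next, blot tissue at intervals after the two-week course, and add up all the time that protein is low. If that exceeds a task's lag behind protein loss, the task is at risk, whatever the mice are eating by then.

Run both tasks at the switch and repeatedly afterwards, with age-matched controls on the same diets. Let your blots set the length of follow-up, because timings won't transfer from another system. And if weakness lingers while protein is only partly restored, don't announce permanent damage. Grip may simply require more protein.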